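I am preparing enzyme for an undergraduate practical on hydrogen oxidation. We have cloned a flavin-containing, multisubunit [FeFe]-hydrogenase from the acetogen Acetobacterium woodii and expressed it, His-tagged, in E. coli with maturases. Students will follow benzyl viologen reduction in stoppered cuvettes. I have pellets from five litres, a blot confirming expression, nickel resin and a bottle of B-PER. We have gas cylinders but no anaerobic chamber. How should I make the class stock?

The usual choice would be detergent in a closed bottle, but that can yield plenty of complex with tens of times less activity than it should have. Sonicate instead, since nitrogen-saturated buffers and argon flushing can give enough protection from air.

Suspend your argon-flushed pellets in 50 mL of 50 mM Tris-HCl (pH 7.5), 150 mM NaCl, 25 mM imidazole, 1 mM dithiothreitol and 2 mM flavin mononucleotide, plus lysozyme and DNase I. Keep both the reductant and the flavin, because they may account for some of the benefit.

Pulse at 20% amplitude, 5 seconds on and 5 off, for about 40 minutes overall, under argon and below 10 °C. Clarify in sealed tubes and purify promptly, omitting flavin from the column buffer.

Rehearse well before the class, because this recommendation comes from a single, different enzyme. Check activity per milligram in extract and eluate at 578 nm and 37 °C, comparing hydrogen with nitrogen. If your resin tolerates dithionite, also compare buffers with and without it, freshly added, as some hydrogenases reportedly keep better that way.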